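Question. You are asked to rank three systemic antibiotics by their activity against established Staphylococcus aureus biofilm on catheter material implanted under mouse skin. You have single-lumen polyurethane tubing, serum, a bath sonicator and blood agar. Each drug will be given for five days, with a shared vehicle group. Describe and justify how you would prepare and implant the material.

Model answer. The task requires applied agents to act on a target that may be walled off from them. Under those conditions a weak response can reflect poor delivery, and the best-enclosed targets are underestimated most. In fixed rat brain, for example, an antibody marker often misses the vessel stretches most heavily covered by astrocytes, possibly because the covering excludes it.

If tubing were implanted whole, its wall and a plug of host tissue and immune cells would form such a covering. With nothing flowing through, luminal bacteria would probably receive little drug, yet would still be counted after sonication. Active antibiotics could appear inert, and the ranking might partly reflect their ability to enter the tube.

I would therefore cut uniform 0.5 to 1 cm pieces and open each lengthwise before inoculating. After overnight serum coating, I would incubate them with about 10⁶ cells/mL for 90 minutes at 37°C and rinse. In all four groups, each piece would go into its tunnel with the opened lumen downward, in direct contact with tissue. I would confirm that none had flipped or overlapped before closing, and record orientation again at removal.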